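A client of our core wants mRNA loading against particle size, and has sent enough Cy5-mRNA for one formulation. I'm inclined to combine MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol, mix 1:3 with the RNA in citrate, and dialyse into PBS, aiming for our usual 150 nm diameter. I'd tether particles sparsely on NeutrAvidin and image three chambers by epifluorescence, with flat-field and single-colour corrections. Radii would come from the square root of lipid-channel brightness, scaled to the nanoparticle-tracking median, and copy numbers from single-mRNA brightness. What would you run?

A 150 nm particle offers little room for the dye you may be putting into it. At ordinary lipid-to-RNA ratios it could hold several tens of transcripts, and if each carries tens of Cy5 molecules, the dyes will average only about ten nanometres apart, with many much closer. Cy5 could then quench itself and accept energy from rhodamine. Heavily loaded particles would look both smaller and poorer in RNA than they are, distorting the very relationship your client wants. Single-colour corrections remove bleed-through but cannot recover that lost light. The severity depends on labelling density, but I would not gamble your only formulation on it being slight.

The square-root conversion also assumes that Rhod-DOPE stays at the surface. These particles have lipid-filled interiors, and if the probe spreads through them, brightness will scale nearer to radius cubed. Matching the median would conceal that error while stretching the size axis.

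Tethering worries me less, because even a trace of biotin lipid should give small particles many anchors, and sparse coverage leaves NeutrAvidin in excess. Epifluorescence is adequate for well-separated particles this far below the focal depth, and three chambers will capture imaging variation, though they describe only one batch.

Keep your lipid recipe and total RNA mass, but blend the Cy5-mRNA about one in ten with unlabelled transcript, ideally the same sequence, before mixing. Multiply the labelled counts by ten and report mean loading within size bins, since individual counts will be noisy and a Cy5-dark particle need not be empty. For sizing, compare square-root and cube-root conversions against the whole nanoparticle-tracking distribution and use the better match, showing the client both if the tracking data cannot separate them.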